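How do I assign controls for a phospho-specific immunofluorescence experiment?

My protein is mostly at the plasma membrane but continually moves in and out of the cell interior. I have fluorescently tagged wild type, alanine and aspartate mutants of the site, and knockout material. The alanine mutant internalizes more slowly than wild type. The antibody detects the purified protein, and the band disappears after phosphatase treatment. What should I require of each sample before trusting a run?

The slow internalization of your alanine mutant is the clue. It suggests that phosphorylation accompanies departure, so the antibody's target may be a short-lived internal pool. The tag shows total protein, and its bright membrane signal could have no antibody counterpart. Your purified band does not predict what is phosphorylated in cells. Calling untreated wild type positive and both mutants negative could therefore reject good runs.

1. Put wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. If aspartate is recognized and the alanine and dephosphorylated forms are faint or absent, try it as a staining positive. Phosphatases cannot remove its epitope, so it may stain where wild type cannot. That demonstrates detection only.
2. Choose where to look from the mutant behavior, which here points inside the cell.
3. Stain wild type with and without a treatment that traps that pool. This is the most informative comparison. For brefeldin-sensitive trafficking, 10 µM brefeldin A for 30 minutes is a starting point. Measure intensity and tag colocalization separately for membrane and interior.
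4. Apply the same treatment to the alanine line and to a knockout that also lacks relatives sharing the epitope. Check the alanine line in actual specimens, where those relatives may contribute signal.
5. Compare aspartate and wild-type membranes. Staining of the former argues against a penetration problem.
6. Set thresholds from these controls over independent runs.

If the antibody validates this way, accept runs where aspartate staining follows its tag, treated wild type gains tag-associated internal signal, and treated negatives show no similar gain. Reject runs where established positives fail or negatives copy them. Blank untreated membranes are no reason to reject.

Test all this yourself, because it rests on one antibody and overexpressed wild type. Many antibodies ignore mimics, and stably phosphorylated proteins may simply match their tags. Treatment can also induce phosphorylation and epitopes can be masked, so internal staining does not prove that phosphorylation causes release.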